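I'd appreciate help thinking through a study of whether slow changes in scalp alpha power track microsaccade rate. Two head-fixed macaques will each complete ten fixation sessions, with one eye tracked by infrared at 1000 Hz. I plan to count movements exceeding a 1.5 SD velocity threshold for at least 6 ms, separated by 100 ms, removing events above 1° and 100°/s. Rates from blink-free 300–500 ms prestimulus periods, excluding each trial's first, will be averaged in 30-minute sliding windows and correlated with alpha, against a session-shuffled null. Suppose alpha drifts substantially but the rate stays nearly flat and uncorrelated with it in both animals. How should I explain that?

The explanation depends on what your detector is counting. The standard velocity method was developed on human fixation recordings, typically with a threshold of five or six median-based SDs and often a requirement that both eyes move together. It relies on microsaccades being rare outliers far above the noise. Macaque microsaccades suit that approach, but your 1.5 SD threshold and single tracked eye remove both safeguards.

If that SD reflects fixation noise, roughly 13% of samples will cross the threshold on one axis, or about a third with a two-dimensional elliptical criterion. Requiring 6 ms helps less than it seems, because velocity smoothing and tracker filtering make neighbouring samples correlated. As a rough estimate, you could get several false events per second, against a true rate of around one or two. Your 1° and 100°/s limits remove large events, so they leave this noise untouched.

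That background would also tend to be flat. A threshold scaled to the noise gives a fairly constant crossing rate, while the 100 ms separation rule limits each period to a few events and lets false ones displace real ones. Real modulation could be heavily compressed, and session shuffling cannot recover it. The 30-minute averaging is a lesser concern, since you are asking about drift on that timescale and alpha's drift survives it.

I wouldn't interpret the flat rate as evidence that alpha and microsaccades are independent, because a count dominated by noise is the likeliest explanation. Redetect events from the raw traces at about six median-based SDs, and sweep the threshold to find where the rate levels off. Inspect example traces, check for a tight relation between amplitude and peak velocity, and look for the usual dip in rate after stimulus onset. Then repeat the correlation. Only if validated events remain flat should you conclude that alpha drifts independently of microsaccade rate in these animals.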